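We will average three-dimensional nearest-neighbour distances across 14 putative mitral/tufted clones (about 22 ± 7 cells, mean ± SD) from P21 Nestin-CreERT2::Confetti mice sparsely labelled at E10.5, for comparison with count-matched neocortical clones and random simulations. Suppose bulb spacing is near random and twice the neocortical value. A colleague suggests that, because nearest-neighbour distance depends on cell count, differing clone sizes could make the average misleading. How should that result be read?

In a fixed volume, nearest-neighbour distance scales roughly as the inverse cube root of cell count. Clones of 15 and 29 cells, one SD either side of the mean, would therefore have spacings about 14% above and 9% below that of a 22-cell clone. Doubling the spacing would take roughly eightfold fewer cells. Moreover, the neocortical clones and simulations are count-matched, so they share even this modest effect. Clone size adds some scatter but cannot explain the contrast, and the average is a fair summary. We will read the result as showing that putative sister mitral/tufted cells are dispersed about as expected by chance, lying twice as far from their nearest sibling as neocortical sisters do.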